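A nanoparticle researcher would naturally assume that weaker antibody labelling means less protein on the particles. In concentrated serum, though, labelling collapses while the protein stays put, probably because other proteins settle loosely over it.

Likewise, some layers of oat grain look empty of the wall polysaccharide xylan until alkali lets the antibody bind, probably by removing acetyl groups. Both assays register only the exposed share of their target.

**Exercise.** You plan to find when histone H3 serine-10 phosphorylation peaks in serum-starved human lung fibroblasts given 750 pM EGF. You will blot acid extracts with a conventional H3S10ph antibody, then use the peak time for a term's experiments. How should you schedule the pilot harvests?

**Solution.** The curve will come from one epitope, and if the changing population is concealed, no sampling schedule will reveal its peak. Dimethylation at lysine 9 conceals phosphoserine 10 from many antibodies, and EGF's detectable increase here can be restricted to dimethylated tails. You might schedule the term around noise.

Washing won't expose this site, so change the probe. Use an H3K9me2S10ph antibody that binds the doubly modified peptide but neither singly modified nor unmodified ones. Harvest at, say, 0, 15, 30, 60 and 120 minutes, expecting a peak near 30. Because results are mixed across labs, blot every time point for conventional H3S10ph too, and normalize each mark to total H3 before choosing your time.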